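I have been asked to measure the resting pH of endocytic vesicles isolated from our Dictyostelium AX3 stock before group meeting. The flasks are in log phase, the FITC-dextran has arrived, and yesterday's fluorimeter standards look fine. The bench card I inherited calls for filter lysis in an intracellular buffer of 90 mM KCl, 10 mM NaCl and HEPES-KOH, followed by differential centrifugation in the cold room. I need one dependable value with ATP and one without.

What catches my eye is the 100 mM potassium and sodium, even before counting the KOH. That is four times the approximate 25 mM level above which these vesicles may stick together and alkalinize. Protons probably leave as cations enter, and a chilled pump without ATP cannot replace them. Both my values could simply reflect damage, since ATP may not bring the acidity back.

I will let 210 mM sucrose provide the osmotic support, adding 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh DTT, with Tris to reach pH 7.3. The vesicles will stay in this through lysis, spins and measurement.

I will take up paired pellets with 10 mg/ml BSA, give one 1 mM ATP, and immediately read the 494/450 nm excitation ratio at 518 nm emission. Adding 2 µM nigericin should bring both near buffer pH.

Not every lab sees this sensitivity, so I will also check pH and clumping in a portion prepared in equally osmolar KCl buffer.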